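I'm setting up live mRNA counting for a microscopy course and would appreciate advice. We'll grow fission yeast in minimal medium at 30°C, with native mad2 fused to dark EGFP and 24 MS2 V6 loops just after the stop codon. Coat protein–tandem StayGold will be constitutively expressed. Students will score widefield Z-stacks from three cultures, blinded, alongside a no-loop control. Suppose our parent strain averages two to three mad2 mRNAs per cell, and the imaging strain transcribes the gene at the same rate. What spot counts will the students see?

Let's write the mean count as production rate multiplied by lifetime. We are given equal transcription, so we can only move away from two to three spots if tagging changes the RNA's lifetime or if spots don't correspond to individual messages.

First, could coat-bound loops stabilise the message or survive as fragments? That can happen with older, tightly binding MS2 arrays. V6, however, has weaker binding and wider loop spacing, designed to let the array decay with its transcript. To double our count, the loops would have to linger for a whole additional mRNA lifetime. A short delay is plausible, but one that long is unlikely with V6 in unstressed, growing cells. The longer 3′ UTR could also shorten the lifetime somewhat, although we have no specific reason to expect a large shift.

Next, will we see each molecule? Twenty-four loops can recruit up to 48 coat proteins carrying bright, photostable StayGold, and the dark EGFP adds no Mad2 protein fluorescence. So few messages will rarely overlap in a cell roughly 7–14 μm long. Excess free coat protein could hide spots or form aggregates, so we want modest expression and stacks that cover the whole cell quickly enough to limit movement. Our no-loop control will show whether the coat protein makes spots by itself.

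We should therefore expect about two to three spots per cell on average, mostly cytoplasmic, perhaps slightly fewer if students miss dim or moving ones. Using a Poisson distribution as a rough guide, most cells will show one to four, around 5–15% will show none, and some will show five or more, with longer cells tending to have more. The no-loop control should show diffuse fluorescence and essentially no spots.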